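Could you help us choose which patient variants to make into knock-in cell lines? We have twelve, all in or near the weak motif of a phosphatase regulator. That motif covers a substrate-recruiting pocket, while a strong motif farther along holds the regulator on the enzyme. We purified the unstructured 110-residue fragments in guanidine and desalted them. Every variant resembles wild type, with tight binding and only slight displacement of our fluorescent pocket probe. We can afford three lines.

Hold off on choosing, because your wild-type reference may already have lost the function you want to compare. Guanidine can disrupt local structure that positions two motifs, and desalting may not restore it. Harmful and harmless variants would then look alike, all hanging on by the anchor.

1. Remake wild type, a weak-motif deletion and an inactive-anchor mutant. Lyse cold with lysozyme and exclude denaturants and heat through storage.
2. Confirm intact masses, then compare old and new wild type by probe competition. The precedent for this damage is narrow, so establish whether it happens to your regulator.
3. Measure overall affinity in solution. Good cooperation gives a competition constant close to that dissociation constant, with weaker binding by the deletion.
4. If native wild type competes clearly better than the deletion, prepare all twelve variants natively and repeat both measurements. Otherwise, this assay cannot yet rank them.
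5. Rank variants by their competition constant divided by that of native wild type, and take up to three with the largest reproducible increases. Overall affinity alone could understate their defects.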